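A microbiologist naturally assumes that the colony with the widest halo on oil-sprayed agar has the most surfactant activity. Yet the halo also rewards molecules that move easily. A strain with a narrower ring can have the strongest extract, probably because its peptides dissolve poorly and stay put.

A ribosome researcher similarly assumes that a new protein chain taking up little label is packed inside the exit tunnel. But constructs differ in how well even their exposed sites label, possibly owing to nearby structure, and this can reverse the interpretation. Either assay may rank its subjects by something other than the intended property.

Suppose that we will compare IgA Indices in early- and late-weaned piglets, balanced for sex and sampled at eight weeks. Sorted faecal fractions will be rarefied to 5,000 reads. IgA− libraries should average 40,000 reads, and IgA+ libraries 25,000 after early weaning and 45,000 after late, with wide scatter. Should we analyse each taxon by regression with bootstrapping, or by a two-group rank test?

Something besides treatment separates these groups, and if it feeds the score, a bare comparison will assign its effect to treatment. Relative library depth stands where mobility and labelling capacity stood above. Early weaning might seem to reduce targeting of rare taxa if shallower libraries lose them, although the direction is not established.

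Choose regression, because it can carry the extra variable. With children's samples, the index can depend on raw depth imbalance despite equal rarefaction, which is reason to check in pigs. Calculate log2(IgA+ reads / IgA− reads) before rarefying, test it by PERMANOVA, and enter it beside weaning group and batch. Present estimates with and without it. If the groups barely overlap in this ratio, resequence to comparable depths or report the comparison as confounded.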